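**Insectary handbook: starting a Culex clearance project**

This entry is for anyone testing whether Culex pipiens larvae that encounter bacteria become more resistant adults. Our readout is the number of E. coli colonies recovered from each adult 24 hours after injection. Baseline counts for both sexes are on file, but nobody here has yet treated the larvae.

Use live E. coli as the main larval treatment.

1. Start near 34,000 colony-forming units per fourth instar. In Anopheles, live cells more than halve adult loads, while heat-killed cells accomplish almost nothing.
2. Give another group undegradable microspheres, because protection seems to require material that lasts into adulthood, living or otherwise.
3. Run heat-killed, broth-injected and untouched groups too. That explanation is tentative, and these comparisons check whether it fits Culex.
4. Pair a tetracycline-sensitive larval strain with a resistant challenge strain, so that tetracycline plates exclude leftover bacteria.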